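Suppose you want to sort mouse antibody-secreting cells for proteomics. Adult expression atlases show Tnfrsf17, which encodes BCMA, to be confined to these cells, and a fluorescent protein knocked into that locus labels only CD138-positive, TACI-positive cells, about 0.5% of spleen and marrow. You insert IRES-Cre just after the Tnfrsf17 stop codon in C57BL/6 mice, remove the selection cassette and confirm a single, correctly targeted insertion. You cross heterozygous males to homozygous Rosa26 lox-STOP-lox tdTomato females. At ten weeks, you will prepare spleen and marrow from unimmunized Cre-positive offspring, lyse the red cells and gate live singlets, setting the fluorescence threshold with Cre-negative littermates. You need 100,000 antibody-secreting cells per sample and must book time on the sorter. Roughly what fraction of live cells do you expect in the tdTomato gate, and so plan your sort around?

The fluorescent knock-in gives me 0.5% for cells expressing Tnfrsf17 now. My mice will report something broader, because Cre removes the stop cassette permanently. A cell will be red if it or any ancestor, back to the fertilized egg, made enough Cre.

A stray insertion or interference from the selection cassette has been excluded. Recombination of the reporter in the father's germline is impossible, since it comes from the mother. Cre-negative littermates account for autofluorescence and Cre-independent leak. Permanent labeling of plasma cells should itself add little, because they are terminally differentiated and already counted in the 0.5%.

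But was the locus silent in the ancestors of all the other cells? Adult atlases cannot tell me about the embryo, and a directly expressed fluorescent protein would have been diluted away long before anyone examined the spleen. A brief pulse of Cre in the early embryo or in blood stem cells could label anything from a scattering of clones to nearly every cell. Expression in early B cells could label about half the spleen. Those cells would make tdTomato from the same Rosa26 promoter, so raising the threshold would not reliably exclude them. If half the sample were red, 100,000 sorted cells would contain only about 1,000 antibody-secreting cells, and I would get an ordinary leukocyte proteome.

Nothing given shows that such expression occurs, but nothing tests it. I therefore regard 0.5% as roughly the lower end for this gate, assuming efficient recombination, with a real possibility of tens of percent or more. Before booking, I would bleed a few Cre-positive offspring. Antibody-secreting cells are very rare in blood, so widespread red leukocytes would expose the problem immediately.

I am much more confident that the cells I want will be near 0.5%, however full the red gate is. I would identify them with CD138 and TACI staining and book for about 40 million live cells per sample, twice the arithmetic minimum, or roughly an hour at 10,000 events per second.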